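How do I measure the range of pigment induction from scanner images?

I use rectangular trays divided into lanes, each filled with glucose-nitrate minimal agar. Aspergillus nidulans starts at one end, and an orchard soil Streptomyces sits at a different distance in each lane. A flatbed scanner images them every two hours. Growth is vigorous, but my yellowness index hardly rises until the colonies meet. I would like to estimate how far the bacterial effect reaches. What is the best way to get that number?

Rebuild the lanes before estimating a range. As in round dishes, continuous minimal agar produces dense mycelium in which induction is hard to see. Each cell probably gets too little inducer, so a diffusible signal can appear to have no reach. Image processing cannot recover pigment that was never made.

The essential change is to leave carbon and nitrogen out of the lane agar. Use just 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre, and cut two 15 mm wells per lane at your various distances.

The fungal well gets Aspergillus minimal agar with 1% glucose, 10 mM nitrate and any necessary supplements, followed by 1 µL of spores at 5 × 10⁶/mL. The bacterial well gets M79 agar and 1 µL of spores at 5 × 10⁸/mL. A litre of M79 contains 10 g each of glucose and peptone, 1 g casamino acids, 2 g yeast extract and 6 g NaCl, at pH 7.2.

Scan for roughly a week at 30°C. Record the widest remaining gap at which the thin approaching hyphae turn yellow while the far side stays pale. Keep a fungus-only lane to check for starvation colour, and resist enriching the agar. If the signal is faint, try thinning the fungus further.

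Scanners can miss buried hyphae, so repeat with the bacterium in dialysis tubing, or use a small plate with 10 µL of sterile-filtered supernatant from a seven-day culture. Both should give less colour.

To validate your index, cut the lane into 1 cm squares, extract each with 3 mL of acetonitrile, acetic acid and water (79:1:20), and compare absorbance at 400 nm with LC-MS measurements of orsellinic and lecanoric acid.

The evidence for sparse growth is narrow, and nutrients may also act directly, so retain an original lane for comparison. Your range will describe these trays and cannot establish signalling in soil.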